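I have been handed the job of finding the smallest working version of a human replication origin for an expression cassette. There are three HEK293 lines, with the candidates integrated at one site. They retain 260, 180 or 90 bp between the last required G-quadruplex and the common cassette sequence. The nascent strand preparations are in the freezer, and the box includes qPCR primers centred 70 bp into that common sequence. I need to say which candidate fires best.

Those primers would sit 330, 250 and 160 bp beyond the motif. Even kilobase-long strands form a peak, so moving closer could flatter the shortest candidate, perhaps twofold. I will hold the distance at 330 bp instead. Subtracting each retained length puts my amplicon midpoints 70, 150 and 240 bp into the cassette. That takes three pairs, each calibrated on its line's genomic DNA and normalized to an endogenous origin. Evidence for the effect's size is thin, so I will also run every pair on every line and see whether enrichment plotted against distance overlaps.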